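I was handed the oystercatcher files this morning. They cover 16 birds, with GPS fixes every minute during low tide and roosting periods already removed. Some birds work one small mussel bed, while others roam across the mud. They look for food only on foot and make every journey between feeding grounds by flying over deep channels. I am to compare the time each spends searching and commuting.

A hasty budget would understate the roamers' searching if their movement fell between tight search and travel, because a two-state model could assign much of it to transit. That is when I would test a second search state. But these birds commute by air, and even wide-ranging walking is many times slower than flight. Both walking styles belong on the same side of that gap.

I will fit the usual pooled two-state hidden Markov model, confirm on maps that transit picks out the flights, and report each bird's remaining time as putative foraging.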